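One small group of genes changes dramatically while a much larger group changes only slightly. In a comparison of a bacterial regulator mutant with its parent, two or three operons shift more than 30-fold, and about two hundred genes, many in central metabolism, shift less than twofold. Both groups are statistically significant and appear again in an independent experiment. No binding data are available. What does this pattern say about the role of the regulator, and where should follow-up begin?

The regulator most likely controls those two or three operons directly, with the two hundred small shifts reflecting the metabolic consequences. Indirect effects reproduce just as well as direct ones, so replication cannot separate them. Weak global regulation is possible, but less likely. Small shifts can still matter, because many central metabolic genes vary little under any condition. If your species has a large expression compendium, check whether these shifts are unusual for those genes.

Begin with the big changes. Increased expression in the mutant suggests repression, and decreased expression suggests activation. Complement the mutation to exclude polarity or a second mutation, especially if an affected operon lies next door. Then look for a shared promoter motif and test it with reporter fusions and gel shifts.

Compare growth rates too, since slower growth alone can shift central metabolism. If the operons are overexpressed, delete them in the mutant and see whether the small changes vanish. Save ChIP-seq for a broad response that remains unexplained.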